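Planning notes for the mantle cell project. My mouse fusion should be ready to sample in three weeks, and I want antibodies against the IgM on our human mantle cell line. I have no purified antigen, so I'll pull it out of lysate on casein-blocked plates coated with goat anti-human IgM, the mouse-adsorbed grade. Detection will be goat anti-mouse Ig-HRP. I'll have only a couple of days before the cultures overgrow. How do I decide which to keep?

I need to put an irrelevant mouse IgM through the complete assay before I believe any hit. In this kind of screen, clones secreting IgM come out positive whatever their specificity. The word "adsorbed" on the bottle doesn't protect me, and a conjugate adsorbed on human IgM wouldn't either. My habitual IgG negative would miss the whole thing.

So this week I'll test irrelevant IgM and IgG, diluted to resemble supernatants, each with and without lysate. Perhaps the goat serum still sees mouse IgM, or perhaps IgM just clings to the casein or plastic. As IgG antibodies will suit me, I can proceed without settling that.

If the IgM wells turn positive, I'll need protein G-HRP as a second detector. Can I use it on my existing plates? No, it would bind the intact goat IgG coat. I'll order F(ab')2 capture antibody with it, early enough to run both assays on the same day.

What will that cost me? Protein G won't report the human IgM antigen, which is what I need, but it won't report any mouse IgM either. A real IgM binder will disappear along with the false ones. I accept that.

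It's tempting to halve the work by running only protein G. But anti-mouse Ig is better across the mouse subclasses, so every supernatant goes on both plates.

The next morning I'll isotype all the hits and rerun them without lysate. Wells positive only with anti-mouse Ig stay in the incubator until typed, because some could be IgGs that protein G barely sees. I'll move them to larger wells if I need time.

My rule for the day is to keep cultures that make IgG and give signal only with lysate. Those get frozen as backups and go on to specificity testing.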